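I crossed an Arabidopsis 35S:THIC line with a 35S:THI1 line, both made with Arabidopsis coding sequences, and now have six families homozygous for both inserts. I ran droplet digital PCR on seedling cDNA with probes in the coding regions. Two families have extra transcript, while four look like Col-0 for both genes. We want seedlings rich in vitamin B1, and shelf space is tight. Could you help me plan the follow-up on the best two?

Follow up all six. Those four may have active transgenes and over ten times the normal free thiamin. Your droplets count native and transgenic molecules together, and plants carrying both constructs appear to turn their native copies down. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, and THI1 can fall despite having none.

First, design a probe assay for a transcribed region unique to each construct, and confirm that Col-0 is negative. Express these signals relative to a weak, confirmed overexpressor, and totals relative to Col-0. Do not subtract these differently scaled ratios.

Next, harvest RNA and metabolites from shared plates at one hour of the day. Measure free thiamin, its monophosphate, TPP, and the precursors HMP and HET by LC–MS/MS. Rank families on free thiamin and on the molar sum of the three vitamers, which rises far less.

Suspect silencing only where construct transcript is missing and metabolites resemble Col-0. Native repression is an inference from limited evidence, so add a probe for a native-only untranslated region to test it in your families.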